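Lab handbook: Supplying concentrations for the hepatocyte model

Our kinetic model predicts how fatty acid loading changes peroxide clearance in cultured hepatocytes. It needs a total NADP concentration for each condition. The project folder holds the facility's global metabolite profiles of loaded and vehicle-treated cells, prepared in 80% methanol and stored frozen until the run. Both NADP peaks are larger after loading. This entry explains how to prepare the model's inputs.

These peaks came from stored, general-purpose extracts, in which NADP+ and NADPH can break down and interconvert. Loading may alter those losses or ion suppression, so matched controls could still give the model a change of the wrong sign. Evidence on how often this happens is sparse, so check our cells directly.

1. Review nicotinamide riboside, pentose phosphate intermediates and products of NADP-dependent reactions. A conflict is an early warning, but consistency cannot clear the peaks.

2. Plate about five new replicates per condition, with parallel protein wells and spares. Recalibrating stored extracts cannot restore lost material.

3. Aspirate the medium and immediately add cold acetonitrile:methanol:water (40:40:20) with 0.1 M formic acid to stop enzymes. After about three minutes on ice, add roughly 9 µL of 15% ammonium bicarbonate per 100 µL. Take most care here, because prolonged acid exposure destroys NADPH.

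4. Centrifuge cold and run targeted LC-MS the same day. Give each form its own fresh calibration curve, since their responses differ. Ideally, include isotope-labeled standards at extraction to track losses.

5. Extract spare wells from both conditions with solvent spiked with one form at a time. Recovery is (spiked result − unspiked result) / amount added. Look for conversion to the other form, and require any recovery gap between conditions to be well below the loading effect, which it could otherwise mimic.

6. Compute (moles NADP+ + moles NADPH) / protein. Plot the replicates, both forms, and the fold change with its confidence interval. Convert these validated totals to concentrations using each condition's cell volume per unit protein, and document any conflict with the profiles.

7. Corroborate a disputed direction, if possible by testing whether lipid depletion reverses it. If the pentose phosphate pathway is implicated, label overnight with [1,2-13C]glucose. Lactate M+1/M+2, corrected for natural abundance, approximates oxidative pathway flux relative to glycolysis. It informs the model's NADPH production and cannot supply pool size.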